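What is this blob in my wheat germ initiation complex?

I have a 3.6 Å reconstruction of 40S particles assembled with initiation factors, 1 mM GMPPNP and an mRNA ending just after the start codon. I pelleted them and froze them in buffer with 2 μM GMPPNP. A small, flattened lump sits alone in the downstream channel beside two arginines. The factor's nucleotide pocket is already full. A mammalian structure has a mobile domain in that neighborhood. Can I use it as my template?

Try a second GMPPNP first. Your short message leaves a surface suited to bases and phosphates unoccupied, and you exposed it to millimolar nucleotide. Going by the freezing buffer and a homolog hides that candidate and steers you toward a functional story.

1. Write down everything the sample encountered, at its highest concentration. The final level is roughly C_buffer + f × C_assembly, where f is the fraction of final volume inherited from assembly. If f were 0.03, you would have 32 μM GMPPNP. Do not dismiss it using occupancy = C/(C + Kd), which requires equilibrium and an affinity you do not know.

2. Mark the sites that longer RNA would cover, and confirm that the lump lies in one.

3. Measure it against a well-resolved nucleotide in the same map. GMPPNP is about 0.5 kDa, while a 70-residue domain is about 8 kDa and should display secondary structure. If the lump proves that large or connects to a chain, begin with protein or RNA.

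4. If it is separate and nucleotide-sized, fit GMPPNP regardless of the full pocket. Seek a stacked base and phosphates near those arginines or magnesium. Then try your other additives and ions, refining each against one half-map and scoring against the other.

5. Check whether wheat conserves the mammalian domain itself. Similar cores can carry very different extensions.

6. Inspect related maps filtered to the same resolution. Stray nucleotide should appear where it was supplied and the site was open. The direct test is to leave out or replace GMPPNP.

7. If the fit survives, write that the density is consistent with GMPPNP and probably arose from reconstitution at 1 mM. Infer nothing about initiation from it. If it stays ambiguous, model nothing.

The evidence for this sort of retention is thin, and its frequency and mechanism are unknown, so the control in step 6 is worth doing.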